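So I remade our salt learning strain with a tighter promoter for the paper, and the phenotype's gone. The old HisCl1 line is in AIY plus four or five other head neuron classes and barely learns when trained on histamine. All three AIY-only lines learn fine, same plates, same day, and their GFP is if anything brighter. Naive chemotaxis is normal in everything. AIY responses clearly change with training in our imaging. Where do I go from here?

Keep the old line and subtract AIY from it. The phenotype probably involves the other neurons, alone or together with AIY. Three bright lines make poor expression unlikely, but don't exclude AIY, since other cells may compensate.

1. Confirm that AIY is silenced, since GFP doesn't prove that the channel works. Image its responses on histamine, or, more quickly, look for the increased reversals expected from AIY inhibition.
2. Check that the old line learns without histamine, and that independent broad lines reproduce the defect. If they don't, compare expression patterns, then suspect the original array or background.
3. In the old line, express sense and antisense HisCl1 RNA from your AIY promoter, injecting both plasmids at equal concentrations. Restored learning on histamine implicates AIY. Double-stranded RNA can spread, so target GFP the same way and confirm that only AIY goes dark. If the defect persists despite good knockdown, silencing the others is probably enough.
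4. Identify the other classes, using NeuroPAL or marker crosses. Prioritize any with known links to salt learning, such as ASE, AIA or AIB.
5. Subtract those too, or express HisCl1 in two pools, each with and without your AIY transgene, then split whichever reproduces the defect. Needing both the pool and AIY suggests redundancy, provided the combination learns without histamine. If specific promoters are lacking, use a Cre intersection with the old promoter.

Run the old line as a positive control each day, and keep histamine exposure and washout identical. Include mock training on histamine, since lingering silencing could affect the test.

When writing up, attribute the defect to the broader set, pending step 2, and report the AIY imaging as a correlate of learning. If sparing AIY restores learning, you can claim a circuit that includes AIY.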